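A hearing researcher would naturally assume that a gene delivered under a neuronal promoter appears only in neurons. Yet in newborn gerbil cochlea, the synapsin promoter can also label most inner hair cells, possibly owing to high local dose.

Similarly, surface markers that pick out glial progenitors in spinal cord collect mainly neurons in embryonic rat dorsal forebrain, however strictly the sorter is set. In both cases, a rule trusted elsewhere admits an additional cell type.

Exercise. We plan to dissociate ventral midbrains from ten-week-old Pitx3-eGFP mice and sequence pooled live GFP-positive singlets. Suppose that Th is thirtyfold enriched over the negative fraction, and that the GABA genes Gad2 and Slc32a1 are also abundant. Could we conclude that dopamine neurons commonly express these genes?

Solution. Membership again rests on one selection rule, so separate populations could merge into an apparent hybrid. Like the hair cells and forebrain neurons, Dat-low neurons pass the test, and some are GABAergic. Th would look enriched even in this mixture, so the conclusion doesn't follow.

Roughly half of these Pitx3-positive, Dat-low neurons are non-dopaminergic, and adult isolation can swell the group from a tenth of labelled cells to over half. Sequence cells individually, identify classical dopamine neurons by Th, Slc18a2 and Slc6a3 together, and look for the GABA genes separately in them and in Th-positive, Dat-low neurons, some of which really do express both genes. Establish how common each type is from intact sections, including the midline.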